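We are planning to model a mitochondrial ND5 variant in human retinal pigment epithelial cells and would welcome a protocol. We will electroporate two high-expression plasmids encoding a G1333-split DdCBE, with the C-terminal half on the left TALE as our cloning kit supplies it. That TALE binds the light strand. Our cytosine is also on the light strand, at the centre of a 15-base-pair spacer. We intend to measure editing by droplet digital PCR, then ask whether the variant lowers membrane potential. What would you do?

A quick run could wrongly suggest that your site edits poorly, or blame ND5 for a defect caused by mutations that your droplet assay never sees. In mouse 3T3 cells, your arrangement is the weaker one, possibly because of how the assembled deaminase meets the DNA. Strong expression there also spreads edits across the mitochondrial genome. Whether the same fixes suit electroporated human cells is something your pilot must establish.

Build a second pair with G1333-C on the heavy-strand TALE. Electroporate each arrangement, measure the target after a week and keep the better one.

Next, join its monomers with T2A and insert the 3′K19 hammerhead ribozyme between the stop codon and polyadenylation signal. In 3T3 cells this returns stray editing to background and reduces target editing two- to threefold. Sequence whole mitochondrial genomes from this version, the standard version and untreated cells. Switch if both the mean and the worst off-target site improve.

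If the variant load is too low, express the linked editor stably for at least four weeks and sequence again. Measure membrane potential in the cultures that prove both well edited and clean elsewhere.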